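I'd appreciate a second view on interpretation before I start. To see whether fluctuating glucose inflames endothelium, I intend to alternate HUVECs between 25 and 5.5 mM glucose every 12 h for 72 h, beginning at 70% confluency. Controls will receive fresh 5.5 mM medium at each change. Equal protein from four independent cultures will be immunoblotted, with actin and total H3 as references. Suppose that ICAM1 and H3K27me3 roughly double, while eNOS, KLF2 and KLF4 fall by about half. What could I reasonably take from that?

You could reasonably conclude that repeated exposure to high glucose shifts HUVECs towards an inflamed, dysfunctional state compared with steady normal glucose, with an accompanying rise in global H3K27 trimethylation.

The markers make a coherent picture. KLF2 and KLF4 sustain eNOS expression and restrain inflammatory signalling, so their loss fits both the lower eNOS and the higher ICAM1. Twofold changes are within the reach of immunoblotting if they are consistent across your four cultures and the signals are unsaturated. Total H3 is the right reference for the histone mark, and feeding the controls on the same schedule accounts for handling and fresh serum.

Describe this as the effect of intermittent high glucose. If you want to claim that the swings matter beyond the extra glucose, add a constant 25 mM arm, along with one cycling 19.5 mM mannitol on top of normal glucose to separate out osmolarity. The H3K27me3 rise makes repression of the KLF genes a sensible next hypothesis, which you could test with promoter ChIP and EZH2 inhibition.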